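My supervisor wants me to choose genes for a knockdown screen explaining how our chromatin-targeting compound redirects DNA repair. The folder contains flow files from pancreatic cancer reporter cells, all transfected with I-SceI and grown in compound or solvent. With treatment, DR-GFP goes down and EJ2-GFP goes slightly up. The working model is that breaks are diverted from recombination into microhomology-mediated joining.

Before picking genes, I need to know that there is a diversion to explain. The extra green cells might arise from the compound alone, and could even cover a decline in joining. I would then spend the screen finding regulators of reporter background.

These files cannot settle it. Nor would a polymerase theta control, which validates the reporter but says nothing about our compound's background. The precedent is slim, so I will test directly: solvent and compound, plus and minus I-SceI, in both lines, using the original exposure.

A stable baseline without nuclease lets me pursue pathway competition. A substantial rise relative to the induced signal puts the screen on hold, as I cannot trust the two signals to subtract cleanly.

In that case I will dose for two hours, deliver pre-cut, non-replicating reporters with a marker, and measure fluorescence and cell cycle a day later. For each color I take positive count times mean intensity. I divide reporter by marker, then by the same ratio from identically treated cells given intact reporters. If joining drops against solvent, our model needs revisiting, although chromosomal inhibition would remain unproven.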